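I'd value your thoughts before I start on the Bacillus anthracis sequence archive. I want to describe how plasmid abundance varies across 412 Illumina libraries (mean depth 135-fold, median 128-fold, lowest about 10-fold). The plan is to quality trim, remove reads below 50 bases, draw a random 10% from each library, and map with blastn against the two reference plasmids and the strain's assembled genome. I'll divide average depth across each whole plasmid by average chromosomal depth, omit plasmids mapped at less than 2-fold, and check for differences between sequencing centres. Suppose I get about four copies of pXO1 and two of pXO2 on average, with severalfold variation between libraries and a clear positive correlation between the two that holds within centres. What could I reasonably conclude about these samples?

You could reasonably conclude that these samples contain about four copies of pXO1 and two of pXO2 per chromosome, that abundance varies severalfold, and that samples rich in one plasmid tend to be rich in the other.

My first thought is whether keeping only 10% of the reads leaves enough. A typical library drops to about 13-fold chromosomal depth, and the worst to about 1-fold. That sounds thin, but you are averaging over whole replicons. Assuming reads of about 100 bases, 1-fold across a 5.2 Mb chromosome is roughly 50,000 reads, and 2-fold across the 95 kb of pXO2 is roughly 1,900. So sampling error is only a few per cent even there, and smaller in a typical library. That cannot produce severalfold variation.

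The same arithmetic deals with the shared denominator. Dividing both plasmids by one noisy number can create a correlation, but the counting error in chromosomal depth is under 1%, far too little to do it.

What about the 2-fold cutoff? In the very shallowest libraries it could drop a real pXO2, slightly favouring higher values. At the median depth, though, a plasmid would have to fall below about 0.15 copies per chromosome to be omitted, so the averages should barely move. And since the correlation holds within centres, it isn't simply the result of pooling centres with different offsets.

I would describe the values as plasmid copies per chromosome in the sequenced DNA, each being an average over one culture as it was grown and extracted. Whether the differences are inherited, or the plasmids are jointly regulated, is a separate question from the descriptive one you are asking. Go ahead as planned, and report the means, medians and ranges, the number of plasmids omitted, and the correlation both overall and by centre.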